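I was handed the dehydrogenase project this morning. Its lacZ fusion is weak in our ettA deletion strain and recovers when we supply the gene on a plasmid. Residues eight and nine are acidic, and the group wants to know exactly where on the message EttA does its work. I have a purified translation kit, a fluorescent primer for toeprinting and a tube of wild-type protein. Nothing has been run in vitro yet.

The pair is plausible, since dependence is strongest within the first 20 residues, though not every acidic pair matters. My instinct is to look for a band that EttA removes. But if this peptide makes ribosomes fall off, I could get two blank lanes at a real site.

So I also need EttA-EQ2, the ATPase-deficient version that lodges in an empty E site. It arrests growth, so I will keep it repressed until induction. It will hold some ribosomes at initiation, but others should reach codon nine.

I will set up six tubes, crossing native and amide-substituted templates with buffer, wild type and EQ2, using 5 µM protein. If EQ2 shows only initiation, I will dilute it. Each template also gets a retapamulin lane, a ribosome-free lane and a ladder.

I will trust an internal band only if neutralising the pair removes it under matching treatment. One that EQ2 reveals and buffer lacks would suggest an unstable complex, with its P site 15–16 nucleotides upstream. That would prove neither drop-off nor which residue matters, so single substitutions in the fusion come next.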